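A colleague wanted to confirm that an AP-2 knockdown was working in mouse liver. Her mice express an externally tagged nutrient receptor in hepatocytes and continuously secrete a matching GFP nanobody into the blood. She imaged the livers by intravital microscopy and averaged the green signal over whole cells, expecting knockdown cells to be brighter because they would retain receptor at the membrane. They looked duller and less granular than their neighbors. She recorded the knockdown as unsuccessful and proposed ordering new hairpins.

She should keep the hairpins for now, because a successful knockdown could look just like this. Her test assumes that the light comes mainly from the plasma membrane. In these mice, however, each round of uptake brings more nanobody inside, and lysosomes cannot be assumed to extinguish it quickly enough to make it negligible. If the interior normally supplies three quarters of the light, surface receptor must quadruple merely to keep brightness unchanged after a complete block.

The most useful next step needs no new animals. She should segment the granules in unaffected hepatocytes and compare their summed intensity with the diffuse membrane signal. She should then measure granule number and total intensity separately in knockdown cells. Staining sections for Rab7 and AP-2 will help establish whether the granules are endosomes or surface clusters.

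A predominantly endosomal control signal, with both measures falling after knockdown, would point toward reduced internalization. She should finish by confirming AP-2 depletion directly and checking receptor expression. The bright neighboring cells already indicate that nanobody is circulating.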